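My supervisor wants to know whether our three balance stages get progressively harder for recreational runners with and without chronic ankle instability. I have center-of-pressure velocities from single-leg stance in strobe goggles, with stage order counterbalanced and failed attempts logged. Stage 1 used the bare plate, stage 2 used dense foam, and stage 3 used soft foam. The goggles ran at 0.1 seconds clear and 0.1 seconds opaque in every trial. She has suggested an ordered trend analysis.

A hasty trend would misrepresent difficulty if these stages had been made by lengthening the goggles' opaque interval. That adjustment removes more vision while slowing the flicker, so a higher stage might produce no extra sway.

Here, though, the timing never changed. Every trial had an occluded fraction of 0.1 / 0.2, or 50%, and a frequency of 1 / 0.2, or 5 Hz. Only the surface varied, and softer support generally does increase sway. Her suggestion fits the design.

I'll use total velocity as the outcome and fit a mixed model with group, ordered stage and their interaction, plus a random intercept for each runner. I'll test the trend and estimate both adjacent steps with confidence intervals, since the steps needn't be equal. For the figure, I'll show 100 × (stage velocity − stage 1 velocity) / stage 1 velocity.

After the routine look at order effects and failed attempts, I can report any increase as the effect of a softer surface under this one goggle setting.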